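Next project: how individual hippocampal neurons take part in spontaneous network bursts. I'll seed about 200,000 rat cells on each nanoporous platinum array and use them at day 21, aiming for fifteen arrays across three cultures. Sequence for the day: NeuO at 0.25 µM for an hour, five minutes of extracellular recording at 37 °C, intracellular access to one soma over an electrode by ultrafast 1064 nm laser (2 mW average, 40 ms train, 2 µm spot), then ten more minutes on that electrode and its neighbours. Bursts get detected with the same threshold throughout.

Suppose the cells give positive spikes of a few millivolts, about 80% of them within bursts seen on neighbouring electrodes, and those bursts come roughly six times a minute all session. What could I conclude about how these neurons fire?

The main worry is that poration could depolarise or injure the very cell you are watching. A steady network burst rate wouldn't exclude that, since one neuron barely affects the whole culture. However, a brief, localised exposure should leave its synaptic inputs largely intact, and a substantial leak would tend to cause tonic firing, shrinking spikes or silence. Injury is a poor explanation for spikes timed to bursts on other electrodes. If bursts last roughly half a second to a second, they occupy only 5 to 10% of the recording, far below your 80%.

The unchanged threshold also won't give equal sensitivity before and after access. The porated electrode switches from small spikes, possibly from several cells, to millivolt spikes from one, so its raw counts aren't comparable. The neighbours remain extracellular, though, so bursts defined on them are a consistent reference.

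You could conclude that the sampled neurons fire mainly during spontaneous network bursts, with about a fifth of their spikes between bursts, and that access doesn't appreciably change network burst frequency. Where you can isolate the same unit in the baseline, compare its in-burst fraction before and after. Keep the claim to spike timing in these NeuO-labelled cultures, since the amplitudes are attenuated versions of the membrane potential.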